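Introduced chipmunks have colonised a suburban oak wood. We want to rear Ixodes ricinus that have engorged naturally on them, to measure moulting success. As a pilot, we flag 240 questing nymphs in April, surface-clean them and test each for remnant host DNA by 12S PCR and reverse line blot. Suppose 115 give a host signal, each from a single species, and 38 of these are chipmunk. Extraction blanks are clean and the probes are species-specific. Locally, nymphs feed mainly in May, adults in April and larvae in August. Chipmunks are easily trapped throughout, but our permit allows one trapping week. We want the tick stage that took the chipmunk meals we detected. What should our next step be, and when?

The ticks we tested were questing nymphs, so they had not yet taken their nymphal meal. Ixodes ricinus feeds once per stage, which means that the host DNA inside them should be left over from feeding as larvae and have survived the moult. The 38 chipmunk signals, a third of the 115 identified meals, therefore point to larvae, most of which probably fed the previous summer. That suggests trapping in August. May would yield mainly feeding nymphs, and April is simply when we caught the survivors.

If an August collection turned out to have targeted the wrong stage, how could that have happened? The likeliest route is that these nymphs had attached to chipmunks, been groomed off and resumed questing. Interrupted feeding is possible, but it would have to be remarkably common to explain 38 of 240 ticks, especially before the main nymphal feeding season. I would also expect some mixed signals from the old and new meals, and we have none.

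Contamination seems a poor explanation too, given the surface cleaning and clean blanks, and species-specific probes make confusion with native rodents unlikely. The 125 ticks without a signal are unsurprising after months of digestion. They make me cautious about saying that chipmunks supply exactly a third of all larval meals, but they do not change which stage took the meals we detected.

Some of those larvae might have fed outside the peak, but with only one week I want the period when larvae are most abundant, and the chipmunks are easy to catch then. The practical risk is that pulling ticks off would give us partly fed, damaged larvae whose failure to moult would be our own doing.

I would use the trapping week in August to collect naturally engorged larvae and rear them to nymphs. Provided the permit covers holding, I would cage the chipmunks over water trays for four or five days, collect the larvae daily as they drop, and keep them at high humidity. I am very confident about the stage and reasonably confident that August will give the best yield.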